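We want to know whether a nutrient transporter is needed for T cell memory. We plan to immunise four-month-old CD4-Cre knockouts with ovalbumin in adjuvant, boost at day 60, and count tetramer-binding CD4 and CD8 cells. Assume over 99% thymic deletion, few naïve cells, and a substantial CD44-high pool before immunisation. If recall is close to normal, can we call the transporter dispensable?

Your readout comes from a handful of cells after many divisions. Such assays report on whichever founders can grow, so a rare exception to a disabling change can supply most of the signal.

In these mice, the exceptions are cells that avoided deletion. Naïve loss may already have let them expand, and priming and boosting would favour them twice more. Good recall could thus come from cells that have the transporter, even if mutants cannot respond at all.

You couldn't call it dispensable yet. A CD44-high pool that persists amid naïve loss should first be suspected of being undeleted, in both lineages and even in young animals. Genotype sorted naïve, CD62L−CD44+ and CD62L+CD44+ CD4 and CD8 cells from unimmunised mice by PCR for floxed and deleted alleles, then do the same for the tetramer-binding responders. If the CD44-high cells and responders retain the gene, mutants have failed to persist or compete, and the recall tells you nothing about mutant memory. To test the transporter in established memory cells, delete it inducibly after the primary response, and confirm deletion in the cells you measure.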